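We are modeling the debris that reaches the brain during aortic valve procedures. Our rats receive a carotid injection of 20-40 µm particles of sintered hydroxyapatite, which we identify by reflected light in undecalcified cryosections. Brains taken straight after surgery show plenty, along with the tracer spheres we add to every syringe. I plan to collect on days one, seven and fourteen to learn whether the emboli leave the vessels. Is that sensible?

Your emboli are made of sintered mineral, which plasmin cannot digest. Sampling over days becomes a problem when rats receive small fibrin clots, because those can disappear from vessels and parenchyma within 24 hours. Your particles have no fibrin framework to lose, so keep days one, seven and fourteen.

Give intravenous lectin before collection to mark perfused vessels, and stain the sections for laminin. Continue to avoid decalcification, which would remove the particles. Check the tracer spheres in each brain, and exclude animals with few or none as failed injections.

Search the same anatomical levels in every rat, with the scorer blind to the day. Record each particle as inside the lumen, outside the lumen but within laminin, or beyond laminin. Divide each count by that animal's total, then compare days using the rat as the unit of analysis. Your immediate brains supply the baseline particle load. Let your own series establish how quickly the mineral moves, since rates for smooth plastic spheres may not apply.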